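A monocytic suppressor cell from a mouse tumour often yields under 100 picoamperes of proton current. Slight electrical leak distorts so small a signal, and acceptance standards devised for large currents would probably exclude many valid recordings. Criteria inherited from one kind of specimen can disqualify another kind wholesale.

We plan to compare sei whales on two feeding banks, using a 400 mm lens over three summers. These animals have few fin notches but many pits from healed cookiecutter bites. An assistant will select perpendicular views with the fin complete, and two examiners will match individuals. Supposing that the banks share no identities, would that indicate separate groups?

This selection also applies an inherited standard to a different signal, so its mistakes could concentrate in one class. Pitted, plain-finned whales correspond to the small cells: losing their evidence would make the banks seem more separate than they are. The resemblance is only logical. The specific warning comes from Rice's whales, whose sunken scars can be clearer at an angle, probably because of shading.

For sei whales this remains a suspicion, so test it before claiming separation. Keep readable frames at any angle or distance, grade them on focus and contrast, and score angle and fin visibility separately. Then match a subset with and without oblique frames, and count the additional confirmed matches.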